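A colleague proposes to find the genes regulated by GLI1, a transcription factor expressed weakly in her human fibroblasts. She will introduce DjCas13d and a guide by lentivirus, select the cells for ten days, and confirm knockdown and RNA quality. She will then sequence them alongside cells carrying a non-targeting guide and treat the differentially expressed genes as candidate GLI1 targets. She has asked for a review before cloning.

Low expression counts in her favour, as both DjCas13d and hfCas13d are reported to cause little disturbance with scarce targets. However, no safe threshold has been established. In transfected 293FT and neuro-2A cells, DjCas13d typically shifts hundreds of genes when targeting abundant RNA, even with normal rRNA. It can do so at around 160 transcripts per million with little knockdown. hfCas13d shifts far fewer at generally similar knockdown, though labs differ in what they find.

Her rarer target and ten-day viral protocol therefore need a direct check. She should transduce both enzymes, each with its own direct repeat, using a common GLI1 spacer and a non-targeting control in at least triplicate. With untargeted mCherry expressed separately, she should measure knockdown by qPCR and each enzyme's reporter drop on day ten. The reporter might miss effects from an endogenous target, so key candidates also need confirmation by CRISPRi.

I recommend hfCas13d, provided that it silences well enough and lowers mCherry no further than DjCas13d. She should return to DjCas13d only if sequencing both against their own controls favours it.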